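Some yeast mutants burst unless their medium contains sorbitol. They also suffer from a wall-targeting drug and keep their wall-stress alarm switched on. All three signs suggest a flimsy wall, but all can come from trapped glycerol, which probably raises the pressure against a wall that is actually reinforced.

Gene regulation offers a companion case. Mapping a protein's DNA binding sites with antibodies can miss sites near gene starts, possibly because other machinery is in the way. A second survey on that principle tends to miss them too. In each field, one circumstance defeats several tests together, making their agreement look weightier than it is.

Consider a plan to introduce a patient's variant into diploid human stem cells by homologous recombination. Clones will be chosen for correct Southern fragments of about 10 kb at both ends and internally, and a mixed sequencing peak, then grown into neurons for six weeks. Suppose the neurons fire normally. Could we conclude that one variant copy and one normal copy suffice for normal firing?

The blots and trace, like the yeast symptoms, have a second possible explanation, and like the repeated survey, they all miss the same thing. In mice, targeting can duplicate a stretch longer than the probed fragments, leaving a normal copy alongside the mutant. If that happened here, the neurons would have two normal copies, and a harmful variant could be wrongly cleared.

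The conclusion must therefore wait, because correct fragments and a mixed peak do not prove replacement. Cultured cells cannot be bred to remove the other chromosome, so count the copies by digital PCR, comparing each clone with its parent line. A true heterozygote should have two, with normal and mutant at 1:1. Three copies at 2:1 indicate a retained normal copy. Sequencing peak heights are too rough to decide this, so make the count before growing neurons.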